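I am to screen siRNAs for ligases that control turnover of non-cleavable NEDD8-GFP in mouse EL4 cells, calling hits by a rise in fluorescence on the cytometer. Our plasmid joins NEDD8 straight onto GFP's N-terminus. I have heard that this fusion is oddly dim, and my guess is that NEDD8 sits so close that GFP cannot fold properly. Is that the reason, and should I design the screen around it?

Poor folding or chromophore maturation is the likely cause, but neither has been demonstrated. The dimness itself is real in EL4 and depends on the direct junction, so yes, I must design around it. Accumulating fusion gives about a fifth of the fluorescence I would expect for that much GFP. A true ligase hit could easily score as nothing.

The main fix is to put the eight-residue spacer SIINFEKL between NEDD8 and GFP. Turnover stays fast, and blocking ubiquitination gives a much larger signal at similar protein levels.

Before screening, I will give the new line 10 µM MLN7243 or DMSO for 3 h, alongside cells carrying a known fluorescent, destabilized GFP that needs ubiquitination for its degradation. Each sample gets split between flow and a linear-range GFP blot, and I divide fluorescence gained by protein gained. I need intact fusion to accumulate near 36 kDa, with a ratio close to the control's. A severalfold shortfall or mostly cleaved protein means blotting while I rework the junction.

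I will clone the spacer version first, and blot any flow-negative ligase before crossing it off.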